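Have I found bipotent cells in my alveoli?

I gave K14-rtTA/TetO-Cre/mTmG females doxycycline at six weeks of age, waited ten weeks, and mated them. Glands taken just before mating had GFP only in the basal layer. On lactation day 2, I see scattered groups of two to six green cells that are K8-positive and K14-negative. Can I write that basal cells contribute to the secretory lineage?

Your chase includes a pregnancy, when this driver can label luminal cells without doxycycline. Those little groups are probably leak. Brief Cre expression leaves permanent GFP, so clean virgins, a long washout and negative K14 staining cannot exclude it. Evidence for the leak is limited, so measure it yourself. Collect never-induced triple-transgenic females on day 2 of their first lactation, count luminal clones per epithelial area, and subtract their mean from your induced mean, with mice as replicates. Only an excess could suggest basal origin, and even that might reflect rare luminal labeling during the pulse.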